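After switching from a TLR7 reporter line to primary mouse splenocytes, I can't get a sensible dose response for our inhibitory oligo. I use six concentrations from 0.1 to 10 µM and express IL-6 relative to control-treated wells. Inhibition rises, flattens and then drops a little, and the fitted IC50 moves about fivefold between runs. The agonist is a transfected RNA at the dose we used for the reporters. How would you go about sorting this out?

I'd retitrate the agonist first, because the reporter dose may be saturating in splenocytes. The dip suggests a second effect at high oligo concentrations, which would also destabilise the fit.

1. Run a threefold RNA dilution series at a fixed RNA to lipid ratio, and choose a dose giving 50 to 80% of maximal IL-6.
2. Test both oligos alone and with lipid but no RNA, measuring IL-6 and viability. Exclude toxic concentrations, and any where the inhibitor stimulates, from the fit. If the control stimulates, as the usual 15-mer for IRS661 can in mouse pDCs, replace it with an equimolar scramble of your inhibitor and test that too.
3. Plot your existing data as raw IL-6. If the control oligo suppresses at high doses, as phosphorothioates can, dividing by it creates a false drop in inhibition. If it raises IL-6, it exaggerates inhibition. Normalise to agonist plus vehicle and show the control separately.
4. Check for interference with delivery, since excess oligo can disrupt cationic complexes. Add it 30 to 60 minutes before preformed complexes, and compare with R848, which needs no transfection. A clean R848 curve points towards delivery.
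5. Widen the range to ten threefold steps down from 10 µM, in triplicate, keeping cell number, complexing time and harvest time fixed.

Start with the replot, as it costs nothing. If inhibition still plateaus early, some IL-6 may come from other RNA sensors, which TLR7 knockout cells would reveal. If the curve stays biphasic, report inhibition at fixed concentrations instead of an IC50.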